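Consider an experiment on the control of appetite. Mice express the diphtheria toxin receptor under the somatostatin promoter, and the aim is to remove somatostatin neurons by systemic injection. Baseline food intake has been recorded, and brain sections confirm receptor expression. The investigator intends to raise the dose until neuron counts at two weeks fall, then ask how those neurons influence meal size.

Circulating toxin can kill receptor-bearing cells wherever it reaches them, and the brain may respond last. Microglial depletion illustrates the danger. In Tmem119-Cre, Cx3cr1-LSL-DTR mice, lung interstitial macrophages actively express both drivers and are lost at about one tenth of a microglia-reducing dose. The blood-brain barrier may contribute, but neither the explanation nor the ratio can be assumed for another line.

The pilot therefore begins with a whole-body expression atlas. For somatostatin, this points to pancreatic delta cells and the D cells of the stomach and intestine. Confirm receptor expression there by staining.

Next, run a series from zero through doses well below those that affect neurons, up to an effective one. Treat littermates lacking the receptor as well. Count each candidate population alongside the neurons after one, three and seven days, and at two weeks. Early samples matter because gut endocrine cells are continually replaced.

Should no dose prove selective, add feeding measurements at a dose verified to remove only the peripheral cells. Altered meals would then implicate something besides neuron loss, although this group cannot control for other high-dose effects.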